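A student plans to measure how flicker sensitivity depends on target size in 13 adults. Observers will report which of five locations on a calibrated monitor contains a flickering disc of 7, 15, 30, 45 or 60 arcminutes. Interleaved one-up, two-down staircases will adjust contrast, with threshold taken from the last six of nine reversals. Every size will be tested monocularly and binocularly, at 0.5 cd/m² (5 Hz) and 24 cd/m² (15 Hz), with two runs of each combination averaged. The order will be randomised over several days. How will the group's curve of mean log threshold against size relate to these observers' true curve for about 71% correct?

If I imagine this curve coming out wrong despite good calibration and randomisation, I first suspect the step that turns reversals into thresholds. A one-up, two-down rule balances where two successive correct answers have a probability of one half, which is 70.7% correct. Having five alternatives doesn't change that, and it puts chance comfortably lower, at 20%. Nine reversals is fairly short, though, so a distant starting contrast could leave some bias. Discarding the first three removes most of it, and any remainder shared across sizes shifts the log curve without bending it.

Could two runs be noisy enough to invent a shape? If I allow a rough error of 0.15 log units per run, two runs in each of 13 people give about 0.03 log units of measurement error per group point. The discs span more than eightfold in diameter and about seventyfold in area, so I expect spatial summation to change thresholds by several tenths of a log unit. The noise would have to be many times larger to obscure that, and random ordering keeps practice and fatigue from lining up with size.

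I also wonder whether the smallest disc at the dim level could need more contrast than the monitor can supply, flattening that end of the curve. That would require observers to stay below 71% correct even at maximum modulation. Nothing given establishes that, the slower 5 Hz rate suits dim vision, and staircases stuck at the ceiling would be obvious in the records.

I therefore expect the group's mean log threshold curve to track these observers' true 71% curve closely in each viewing condition, with scatter of roughly a few hundredths of a log unit and perhaps a small common offset. Its shape, most likely falling with size and then levelling, should be real.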